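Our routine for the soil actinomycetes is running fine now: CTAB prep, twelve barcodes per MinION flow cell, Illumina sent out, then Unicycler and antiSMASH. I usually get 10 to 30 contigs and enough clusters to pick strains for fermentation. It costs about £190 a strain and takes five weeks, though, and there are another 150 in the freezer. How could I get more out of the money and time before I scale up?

I'd drop routine Illumina and go nanopore only, which removes the outsourcing bill and probably much of the wait. R10.4.1 reads with Dorado super accuracy basecalling, assembled with Flye, are good enough for choosing strains. You'll probably get fewer contigs too, because Unicycler starts from a short-read graph, which struggles with repetitive PKS and NRPS genes. Above about 70% GC, gaps in that graph can also lose whole clusters, though this varies between labs.

Test this for free by reassembling a dozen finished strains from their nanopore reads alone and comparing the antiSMASH results. Align the assemblies to tell missing clusters from split ones, and if Unicycler lost any, revisit the strains you passed over. If those reads are from R9 flow cells, polish with your existing Illumina reads before comparing, and pilot on R10, as the older chemistry leaves more false frameshifts.

Next, remove duplicates from the 150, since soil collections often contain many. BOX-PCR is cheap, or use MALDI-TOF if it's available. Don't discard strains on 16S alone, because identical sequences can hide different clusters.

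Then aim for 40 to 50× coverage, or about 0.4 to 0.5 Gb per strain. High-GC genomes can need more, so subsample your pilot reads to check that assembly size and contiguity have levelled off. If they have, and your flow cells give 12 Gb or more, move to 24 barcodes, pooling evenly and washing and reloading as output falls. With lower yields, stay at 12 to 16, or price a PromethION run at a core facility for 48 or more strains.

Keep the CTAB prep, and save spare DNA for Illumina polishing of the few strains you'll publish or engineer. Finally, run BiG-SCAPE across the collection to prioritise strains with unusual clusters.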